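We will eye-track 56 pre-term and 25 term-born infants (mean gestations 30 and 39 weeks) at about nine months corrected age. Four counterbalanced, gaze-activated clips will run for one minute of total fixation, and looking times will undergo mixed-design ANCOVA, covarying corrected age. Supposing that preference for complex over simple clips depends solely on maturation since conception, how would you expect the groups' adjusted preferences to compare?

Let's draw two timelines, both starting at conception. On one we mark birth at 30 weeks of gestation, and on the other at 39. Corrected age counts from the due date, so at nine months corrected, both infants sit at about 40 plus 39 weeks, or 79 weeks postmenstrual age. They have had the same time to mature since conception.

Now we might worry that the pre-term infant has spent about nine weeks longer outside the womb, roughly 49 weeks against 40. Could that extra time appear as a group effect? It could if postnatal visual experience influenced preference, or if early birth changed the course of development. But we have supposed that preference depends solely on maturation since conception. Those nine extra weeks outside are exactly offset by nine fewer inside, so they contribute nothing. Corrected age is simply our causal clock shifted by a constant, which makes it the right covariate. Adjusting for age since birth is what would create a spurious difference, by comparing pre-term infants with term infants who are two months more mature.

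We can also check the bookkeeping. If the term infants' ages were left uncorrected, their average birth at 39 weeks would leave a mismatch of about one week. That is unlikely to move preference appreciably at nine months, and calculating everyone's age from the due date removes it. With both groups tested around the same corrected age, a linear adjustment should be adequate.

So we expect the adjusted preferences to be essentially equal, apart from sampling error. Both groups may favour the complex clips, and that preference may vary with corrected age, but there should be no group-by-complexity interaction. A reliable interaction would count against the supposition that maturation since conception is all that matters.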